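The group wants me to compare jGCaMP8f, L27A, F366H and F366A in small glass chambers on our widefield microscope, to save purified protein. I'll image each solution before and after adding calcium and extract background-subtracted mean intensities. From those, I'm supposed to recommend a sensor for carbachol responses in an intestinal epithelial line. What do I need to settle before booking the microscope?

The buffer comes first, because these proteins respond to magnesium whether a camera or a fluorometer is watching. At 2 mM, it makes calcium-free jGCaMP8f brighter, leaves the saturated state alone, and shrinks the range to about a quarter. L27A behaves much the same, but F366H and F366A are spared much of the loss. Omitting magnesium would give me nearly the same ranking with misleadingly narrow gaps, and I could pass over a sensor worth having.

I'll fill the chambers with 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂, at pH 7.5 and 20°C, with every protein at 1 μM. Keeping illumination and exposure fixed, I'll take an image, add saturating CaCl₂ while holding pH, and take another. The second intensity over the first gives the range for my shortlist. I'll also compare the saturated intensities, since choosing F366H means sacrificing over half the brightness.

Next I'll express the finalists in our epithelial line, with jGCaMP8f and GCaMP6f as references. I'll test carbachol and 2–10 μM ionomycin, remembering that some cells don't respond to the latter. These images need no magnesium correction because the cells supply their own.

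Is adding magnesium sure to find the best sensor? No. The resulting ranges fit F366H's severalfold lead in HEK293T cells, but they exaggerate it in HUVEC, where GCaMP6f responds more strongly than F366H despite a narrower range in magnesium. The size of the magnesium effect also isn't settled at 37°C, pH 7.2 or 0.5–1 mM free Mg²⁺. And F366H could owe its cellular edge to calcium affinity, resting activation or pH sensitivity instead of its weaker response to magnesium.

What the buffer change does is expose differences in range that I would otherwise underrate. I'll book two sessions, one to shortlist with magnesium and one for cells, and recommend the winner of the second.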